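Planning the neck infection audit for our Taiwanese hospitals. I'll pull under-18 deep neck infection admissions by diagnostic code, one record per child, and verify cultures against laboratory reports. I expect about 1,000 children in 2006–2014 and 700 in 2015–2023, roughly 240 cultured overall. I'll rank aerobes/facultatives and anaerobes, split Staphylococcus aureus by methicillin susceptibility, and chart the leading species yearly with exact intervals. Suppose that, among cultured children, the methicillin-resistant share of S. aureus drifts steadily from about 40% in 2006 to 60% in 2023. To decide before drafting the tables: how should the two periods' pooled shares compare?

Let's draw the line first. It rises about 1.2 points a year, and our periods centre on 2010 and 2019. Pooling comes from surveillance with plentiful isolates spread fairly evenly over time, so we should ask whether our material has those properties.

Evenness could suffer if COVID-19 changed admissions or culturing. But even losing every isolate from 2020 onward would only move the later centre to 2017, giving about 53% instead of 55%. Pandemic sampling might alter the species ranking, but our supposed drift is already among cultured children and starts long before 2020, so it won't overturn this comparison.

Plentiful isolates are what we lack. If roughly a quarter of the 240 cultured children grow S. aureus, we have about 35 and 25 isolates. That gives the difference a 95% margin of roughly 25 points, and about a one-in-five chance of appearing reversed.

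So we should expect the later share to be higher, about 55% against 45%. The gap is around ten points, half the endpoint change, because each period averages its own stretch of the line. We can draft the tables as planned, showing counts and exact intervals, and expect those intervals to overlap despite the real rise.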